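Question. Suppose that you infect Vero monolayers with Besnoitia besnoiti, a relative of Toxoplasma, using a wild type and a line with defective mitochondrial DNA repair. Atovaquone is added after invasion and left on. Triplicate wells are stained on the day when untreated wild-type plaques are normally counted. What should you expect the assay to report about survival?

Model answer. The endpoint is inherited from a different growth condition. Whenever a treatment lengthens the wait for a signal, an inherited deadline records some eventual successes as failures. Methane-producing cultures, for example, can consume carbon-13-labelled hexadecane weeks later than the ordinary compound, for reasons unknown, so the customary harvest catches them unfinished.

Here the drug may postpone the signal, which is a visible hole in the monolayer. Expect few or no treated plaques if it strongly slows growth. Survival would then read too low, and a tolerant line could be declared fully sensitive.

This is a suspicion for Besnoitia, but a Toxoplasma repair mutant can stay alive in atovaquone, plaque-free for a week, and yield plaques by about day 12. Keep the drug on and examine spare wells under high magnification on the usual counting day. Healthy vacuoles call for more incubation. Fix untreated wells on time, and fix all treated wells together once the spares show plaques, taking day 12 as a first estimate.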